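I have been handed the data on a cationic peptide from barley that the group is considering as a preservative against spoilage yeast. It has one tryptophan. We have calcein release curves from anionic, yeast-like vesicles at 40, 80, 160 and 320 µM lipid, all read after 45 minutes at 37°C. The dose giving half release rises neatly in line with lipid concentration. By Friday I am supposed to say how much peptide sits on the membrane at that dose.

My first thought is to take the slope as bound peptide per lipid. But leakage records irreversible escape of dye, which need not track occupancy. Even a neat line can yield a partition coefficient severalfold above the tryptophan value. Evidence for that gap is narrow, so I must measure binding for our peptide.

I will recreate the incubations without calcein, keeping concentrations, buffer, temperature and timing. With stirring, I will excite at 280 nm, collect whole emission spectra and subtract vesicle blanks. A known concentration of peptide in buffer gives me a log-normal free band near 355 nm. Each sample then gets two bands, one with that position and width locked, the other fully adjustable.

Free peptide F is the reference concentration times the sample-to-reference ratio of free-band amplitudes. With total peptide P and lipid L, bound peptide per lipid is x = (P − F)/L, and K = xW/F, where W is 55.3 M water.

Since K can rise and fall with either concentration, I will cover all four lipid levels and interpolate. Before reporting, I will check for a blue-shifted bound band, x between zero and P/L, and no aggregation by dynamic light scattering.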